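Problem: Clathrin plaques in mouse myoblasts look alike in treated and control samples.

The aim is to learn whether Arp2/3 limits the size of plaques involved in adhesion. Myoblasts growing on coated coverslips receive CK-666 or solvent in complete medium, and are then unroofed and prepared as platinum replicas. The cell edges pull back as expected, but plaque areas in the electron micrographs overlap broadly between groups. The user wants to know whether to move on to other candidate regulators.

Cells exposed to CK-666 in 2–10% serum still contain abundant branched actin. Similar plaque sizes may therefore reflect incomplete inhibition, and a retracted edge does not tell you what happened at the plaques. Repeat the experiment with less serum.

1. Once the cells have attached, change to DMEM containing 0.1% fetal bovine serum (FBS) for roughly 18 hours.
2. Add 4 µL of 100 mM CK-666 to 2 mL of L-15 containing 0.1% FBS, giving 200 µM. Incubate the cells in this for 4 hours at 37°C without added CO₂.
3. Take a control through the same media with 0.2% DMSO, and leave a third group in 10% FBS.
4. Move each coverslip rapidly into ice-cold 100 mM PIPES-KOH, pH 6.9, containing 1 mM MgCl₂, 1 mM EGTA and 2 µM phalloidin. Avoid rinsing in warm, drug-free medium with serum, which restores branches within 30 seconds.
5. Sonicate for one second, fix at once in 2% glutaraldehyde, and prepare replicas.
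6. In every group, divide the number of lattices contacting branched actin by the total examined. Networks should remain in controls and be absent from most treated lattices, although unbranched filaments will stay. If networks are still common, an unchanged plaque size is inconclusive.
7. Only then measure areas and count flat, domed and spherical lattices. Use the starved DMSO cells as the baseline, because low serum alone favors large, flat lattices. Confirm any enlargement by fluorescence in intact cells.

The serum effect rests on qualitative observations of substrate-attached membranes, and the times are not proven minimums, so rely on step 6 in your own cells. Serum withdrawal can also start myoblast differentiation, and the full treatment can produce rods that may signal stress. If cells detach, skip overnight starvation and try 100 µM for 4 hours in 0.1% FBS. If they cannot bear low serum at all, keep the serum and describe inhibition as partial.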